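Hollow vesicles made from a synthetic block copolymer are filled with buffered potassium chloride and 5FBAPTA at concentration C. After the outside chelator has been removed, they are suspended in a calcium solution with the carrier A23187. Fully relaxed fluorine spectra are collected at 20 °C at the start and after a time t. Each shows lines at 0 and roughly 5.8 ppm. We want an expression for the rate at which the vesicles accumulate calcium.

Most people would begin by dividing the downfield area by the total, and a mass balance shows that this is correct here.

Every chelator molecule carries the same number of fluorines, so each relaxed area equals a common constant k times the concentration of its species. Let F represent free chelator, B its one-to-one calcium complex, and P any of that complex attached to protein. Then F + B + P = kC, and chelated calcium is (B + P)/k. Eliminating k gives C(B + P)/(F + B + P).

In red cells, P appears to be around half of B, yet it is broadened beyond detection at 20 °C. It must be measured near 7.3 ppm in washed cells lysed and warmed to 37 °C. These vesicles, however, are assembled from synthetic polymer and small molecules. With no protein present, P is zero, and the expression reduces to CB/(F + B).

Writing f = B/(F + B), the mean net accumulation rate per unit of enclosed volume is therefore C[f(t) − f(0)]/t. The existing spectra supply both fractions.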